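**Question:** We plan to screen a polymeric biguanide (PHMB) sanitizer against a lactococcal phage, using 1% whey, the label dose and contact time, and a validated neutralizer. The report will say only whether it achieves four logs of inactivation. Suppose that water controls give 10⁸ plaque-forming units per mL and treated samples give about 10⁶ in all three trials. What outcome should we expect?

**Best answer:** You are reading each plaque as one survivor, and such counts run low whenever several individuals register together. Microscopists meet this when one bright spot in a cell conceals several silica nanoparticles. PHMB can likewise bunch intact phages so that they share a plaque, exaggerating inactivation however good the neutralizer is.

To spoil a verdict, though, that error has to make a failing product appear to pass. Your supposed counts show only two logs of reduction, with a hundred times more survivors than the requirement allows. Clumps may well be present, but that would mean still more infectious phage in the tube.

Expect a fail. You need no additional time points or microscopy for this decision. Compare the titers as usual and report that the product misses four logs under these conditions.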